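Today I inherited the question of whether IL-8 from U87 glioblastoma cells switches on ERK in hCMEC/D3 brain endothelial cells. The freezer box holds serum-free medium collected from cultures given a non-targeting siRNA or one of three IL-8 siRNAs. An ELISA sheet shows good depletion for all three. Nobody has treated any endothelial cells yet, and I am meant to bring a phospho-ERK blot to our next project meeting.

These bands will come from endothelial cells responding to everything the tumour cells released during conditioning. That mixture may be far stronger than ERK activation requires. If I use it neat, leftover IL-8 plus Gro-α and VEGF could hold the signal at its ceiling, and I would wrongly dismiss IL-8.

My first blot must therefore be a titration of control medium: neat, 1:5, 1:20, 1:50, 1:100 and onward until the band fades. I want a strong signal that has just left the plateau. I'll pencil in 1:20, or 50 µL plus 950 µL serum-free medium per well of a 12-well plate, but that figure rests on one cell pairing and our batches may differ.

Once I have fixed the dilution, all four media get it in independent replicates, with a complete change into warmed mixture and lysis at 5 minutes. I'll check any decrease by IL-8 add-back, a neutralising antibody and CXCR2 inhibition. My slide will show neat and diluted results and claim a contribution only at the dose tested.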